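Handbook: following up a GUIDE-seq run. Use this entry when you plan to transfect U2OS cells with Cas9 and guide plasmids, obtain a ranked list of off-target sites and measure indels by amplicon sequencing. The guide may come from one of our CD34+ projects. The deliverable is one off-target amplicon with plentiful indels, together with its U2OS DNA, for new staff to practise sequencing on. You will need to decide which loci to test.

1. Take the five off-target hits with the most GUIDE-seq reads. When the aim is to claim therapeutic specificity, cell-line hits are insufficient, because CD34+ cells can carry indels at sites found only by prediction. Here you need just one well-edited locus, so an overlooked site costs nothing and the top hits are the sensible place to look.

2. Design primers around each expected cut, and keep pairs that give a single band. Trainees need a product that amplifies reliably.

3. Transfect fresh U2OS cells with the plasmids, leaving out the GUIDE-seq tag so that tag insertions do not complicate the reads. Prepare a mock culture alongside, and harvest both after about three days.

4. Sequence the amplicons from both cultures in duplicate. The mock reveals existing variants and sequencing noise, and the duplicate shows whether the value is repeatable.

5. Choose the locus with the highest consistent indel fraction and a clean mock, since it will be easiest to interpret. Aliquot both DNA samples and file them with that primer pair as the training set.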